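When growing thick bacterial cellulose from Komagataeibacter xylinus in static Hestrin-Schramm medium at 28 °C, you might expect small feeds from above to keep thickening one floating pellicle. Instead, even a nominal 1 mm of medium daily submerges the pellicle, and a stack of unbonded sheets builds up. With mesh fixed at the initial liquid surface, the same feeding gives one thicker, cohesive slab.

The mesh keeps the first pellicle from sinking as medium is added. An unsupported pellicle's increasing weight may help to sink it, but that isn't established.

Aperture changes how the pellicle attaches and releases. On 0.18 mm stainless steel mesh, it rests without adhering. At 2 mm, it grows in so firmly that harvesting is harder and loses more material. At 1 mm, it grows in yet comes away more easily, with less loss. Ingrowth may protect the pellicle from disturbance during feeding, but don't assume that a single slab requires it, since simple support from below might be enough.

1. Use stainless steel mesh with an aperture near 1 mm.
2. Fix it at the meniscus of the inoculated medium, so that the first pellicle forms in it, and leave it there throughout growth.
3. Once that pellicle forms, feed from above. A depth of 1 mm daily works, which is 0.1 mL per square centimetre of liquid surface.
4. Allow time and headspace for slightly under 1 mm of growth per day, then peel the slab off the mesh.

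This method gives single slabs in vessels from 250 mL to 10 L, and growth can continue for at least three months, by which time the slab is roughly 8 cm thick. Whether it carries over to other strains, mixed cultures, media or temperatures isn't established. In a similar system, start with the same mesh and feed. Before committing to a long run there, cut a pellicle after about two weeks and check that its layers don't slide apart. Smaller feeds may reduce layering, but don't assume that they make mesh unnecessary.

Ordinary unfed culture stops thickening within about a week, and it remains a sound choice when you only need a thin pellicle. Once dried, its cellulose is denser than the fed, mesh-grown material, but weaker in tension. If you want one thick slab from daily top-feeding, fix 1 mm mesh at the liquid surface before the first pellicle forms.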